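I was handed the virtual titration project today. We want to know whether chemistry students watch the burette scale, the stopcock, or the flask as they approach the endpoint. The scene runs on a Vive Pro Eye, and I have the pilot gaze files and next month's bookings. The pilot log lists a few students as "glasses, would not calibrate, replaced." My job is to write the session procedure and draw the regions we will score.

I should not assume those students were untrackable. As this headset slides on, frames tend to fold its bottom light-blocking flaps against the lenses, hiding the infrared illuminators. Asking whether the scene looks fine will not settle it, because the flaps only sometimes intrude on the view. Fog is the other fixable cause, particularly on cold days and at the first booking.

Here is what I will do.

1. I will warm the headset ahead of time. There is no established duration, so my test is whether both sets of lenses stay clear on the student.
2. I will fold the flaps down while guiding the headset over the glasses, then check that they have not ridden up. This matters most, and it applies at every refitting.
3. I will calibrate with the glasses on.
4. After a failure, I will lift the headset off, inspect for flaps and fog, refit, and retry.
5. If it fails again, I will try the student's own contacts before considering a replacement.

A pass does not tell me how good the data are. I need head-fixed targets across the positions and depths of the glassware. For each, I will discard half a second and analyze the next full second. The mean angle between the gaze vector and the eye-to-target vector gives accuracy, and its standard deviation gives precision. I will count identical consecutive samples in case the software is repeating its last value, and examine the eyes separately because combined gaze can conceal a bad one. If I cannot tell stopcock from flask, I will refit.

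I expect errors of roughly a degree, growing away from the center. Students in glasses will have worse accuracy and precision, with occasional misses of several degrees, so they belong in the pilot that sets my region sizes.

The fitting advice has not been tested under controlled conditions, and reflections or frames may still defeat some students. Inviting the replaced ones back will show me how much it helps here.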